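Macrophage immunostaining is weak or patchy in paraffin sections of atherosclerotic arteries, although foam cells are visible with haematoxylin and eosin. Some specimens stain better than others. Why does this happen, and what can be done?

Variation between specimens most often reflects uneven fixation or inadequate antigen retrieval, although foam cells can also lose individual markers. The main causes, likeliest first, are:

1. Fixation has masked the epitope. Standardise to about 24 hours in formalin, and compare 20 minutes of heat retrieval in pH 6 citrate and pH 9 Tris-EDTA. Decalcify with EDTA, since strong acids damage antigens.
2. The antibody or detection is poorly suited to paraffin. Use a validated CD68 antibody, such as KP1 or PG-M1 for human tissue or a rabbit monoclonal for mouse, with polymer detection.
3. The foam cells express little of that marker. F4/80 and Mac-2 vary with macrophage state, and many foam cells derive from smooth muscle. Mac-2 (galectin-3) tends to miss more macrophages as plaques advance, so if you use it, check whether the poor specimens are the advanced ones, and measure total content with CD68 (RAM11 in rabbits). Whichever you use, add a second macrophage marker and nuclear PU.1.
4. The sections have aged, dried out or dewaxed incompletely. Cut fresh ones and replace the xylene.

To distinguish these quickly, stain good and poor specimens together, with spleen or tonsil on each slide. A weak control implicates the method, while a uniformly weak specimen suggests fixation. Negative foam cells beside bright macrophages point to biology. Check that pale areas contain intact nuclei, since necrotic core stains unreliably, and expect lacy staining where lipid has dissolved.

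If paraffin remains unreliable, use frozen sections for future specimens, with Oil Red O on adjacent slides.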